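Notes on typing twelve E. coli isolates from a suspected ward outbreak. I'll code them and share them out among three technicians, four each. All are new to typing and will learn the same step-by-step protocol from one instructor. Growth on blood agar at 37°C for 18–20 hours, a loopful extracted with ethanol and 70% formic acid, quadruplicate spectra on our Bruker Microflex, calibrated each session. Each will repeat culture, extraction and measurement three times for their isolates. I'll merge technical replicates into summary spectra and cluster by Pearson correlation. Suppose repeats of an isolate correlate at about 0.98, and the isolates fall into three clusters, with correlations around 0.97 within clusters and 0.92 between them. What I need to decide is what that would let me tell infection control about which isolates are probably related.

Three clusters from three technicians needs checking, because each isolate is only ever handled by one person. Differences in biomass, extraction and spotting can shift relative peak intensities, especially with beginners, even under one protocol. Spectra of E. coli strains are very similar anyway, so handling could plausibly account for the whole gap between 0.97 and 0.92. The 0.98 repeats only show that each person is self-consistent, and coding does nothing to remove a handling effect.

First I should lay technician identity over the dendrogram. If clusters follow the sets of four, strain and operator cannot be separated. If they cut across technicians, a biological difference is more credible. The better design is to have every technician process all twelve isolates once, which gives the same 36 preparations and shows whether an isolate matches itself across hands.

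As planned, these correlations alone would not let me tell infection control which isolates are related. I'll cross the design, report only groups that hold across technicians as provisional, and confirm suspected links by whole-genome sequencing.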